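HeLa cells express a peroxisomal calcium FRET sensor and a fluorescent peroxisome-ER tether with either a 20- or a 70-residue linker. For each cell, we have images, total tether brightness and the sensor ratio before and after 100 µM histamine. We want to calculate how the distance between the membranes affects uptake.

Start with what produces the rise, R, defined as peak minus baseline. A cell makes an amount E of tether, of which a fraction f reaches peroxisomes. Schematically,

R = F(N, Ef, p, g, c),

where N is native contact, p is peroxisome position, g is gap width and c is the cytosolic response.

A linker can change f and p along with g. Fixing E therefore leaves several causes varying. Instead, measure peroxisomal tether signal, Ef, and distance from the nucleus, and compare constructs where these overlap. This matching is logical but has not been validated.

Next, substantial N can let unequal tethers give similar rises. Lower it with ACBD5 siRNA. Let D be the long-tether rise minus the short-tether rise, and estimate

I = D(depleted) − D(control siRNA).

Obtain a confidence interval from independent transfections. A nonzero I means the construct difference depends on ACBD5. A non-bridging control in each background shows whether either tether rescues.

Report baselines and peaks too, since a lower baseline enlarges R. Assigning D to g requires different gaps by electron microscopy, with comparable targeting, position, contact extent and c. Otherwise, D is a construct effect.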